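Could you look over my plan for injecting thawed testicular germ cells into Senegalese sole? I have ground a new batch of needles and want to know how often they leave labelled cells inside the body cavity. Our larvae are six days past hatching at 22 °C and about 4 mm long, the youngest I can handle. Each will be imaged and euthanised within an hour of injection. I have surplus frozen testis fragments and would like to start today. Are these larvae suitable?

Incorporation of donor cells into the sole gonad depends on the recipient's stage at injection. When fish are reared for weeks to score it, the youngest larvae are a poor choice, and you would wait for the onset of metamorphosis, around day 10 and 5.2 mm at 22 °C. Your larvae, however, will be imaged and euthanised within the hour. You are measuring delivery, and gonadal uptake plays no part in that. Go ahead today with the larvae you have.

1. Thaw and dissociate your surplus fragments, then label the cells with PKH26. Wash them well so that free dye is not mistaken for delivered cells, and remove clumps that could block a tip.
2. Check that each needle has an opening of 40–60 µm, and calibrate it to dispense about 13 nL.
3. Image a few uninjected siblings at the settings you intend to use. These will show you the natural fluorescence, particularly around the gut.
4. Anaesthetise a few larvae at a time for one minute, using 75 mg/L MS-222 made up in seawater.
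5. Inject into the peritoneal cavity. Rotate among the needles through the session and keep the suspension gently mixed, so that fatigue or settling cells do not make one needle look bad.
6. Image every larva after the same interval. Record whether the cells lie in the cavity, lie in the gut or have leaked out, and note any wound. Then euthanise it by your approved procedure.
7. For each needle, divide the larvae with labelled cells in the cavity by all larvae attempted. List blockages and injuries alongside that fraction, and regrind or discard needles that perform poorly.

Report the result as delivery success in six-day larvae. It will tell you which needles place cells reliably, and holding the fish for four more days is unnecessary for that purpose.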